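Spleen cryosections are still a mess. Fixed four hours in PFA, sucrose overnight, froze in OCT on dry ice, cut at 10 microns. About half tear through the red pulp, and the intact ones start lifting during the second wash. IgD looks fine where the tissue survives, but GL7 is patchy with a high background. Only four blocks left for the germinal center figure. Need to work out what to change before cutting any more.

My best bet is that the blocks are usable and the trouble is cutting temperature and adhesion. Fixed spleen shatters when too cold, so I'll equilibrate one block for 30 minutes at about −16 °C and cut slowly with a fresh blade, going warmer if it cracks and colder if it compresses.

For lifting, I'll use fresh Superfrost Plus slides, dry sections for one to two hours, and wash gently without shaking. Adhesive slides such as Plus Gold are the next step.

Lifting traps antibody, which could explain the GL7 background. It's also a rat IgM and prone to aggregates, so I'll spin it at 12,000 g for ten minutes, block with 5% serum plus Fc block, and try 1:50 to 1:400 overnight at 4 °C. Any secondary needs to be IgM-specific and mouse-adsorbed. Unstained and no-primary sections will separate autofluorescence from detection background. If GL7 stays poor, I'll use PNA or Bcl6 alongside IgD.

I'll test all this on one block, using torn sections for titration, and save the other three. Tearing at every temperature, with holes on a quick H&E, would point to ice damage or incomplete sucrose infiltration. Tape transfer is then my best chance with these blocks. Future spleens get sliced before fixation, left in 30% sucrose until they sink, and frozen in chilled isopentane.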